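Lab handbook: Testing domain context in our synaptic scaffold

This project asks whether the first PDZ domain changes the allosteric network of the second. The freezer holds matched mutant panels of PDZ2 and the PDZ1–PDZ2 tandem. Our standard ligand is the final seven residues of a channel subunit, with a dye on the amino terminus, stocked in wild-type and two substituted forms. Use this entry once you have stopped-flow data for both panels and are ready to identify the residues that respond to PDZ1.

A list drawn from the standard ligand alone may credit PDZ1 with rewiring that occurs only in that short, labeled complex. Complete these steps before proposing a mechanism.

1. Repeat the cycles on both panels with a sixteen-residue native tail carrying the same substitutions. This is the essential step, because extension can remove strong distal couplings and make the maps converge. Do it even if both lengths bind equally well and both substituted positions agree, since couplings can pass those checks and still disappear. When protein is scarce, cover the residues you will discuss and a few near-zero controls.

2. Count kinetic phases in every condition. A short peptide can expose two conformations where a long one gives one phase. Take Kd = koff/kon within one conformation and log which, because mismatched rates describe no real equilibrium.

3. Convert to coupling with RT ln[(Kp × Kl)/(Kw × Kpl)]. Kp and Kl are for the protein and ligand single mutants, Kw for the unmutated pair and Kpl for the double. Write down that negative means binding is weakened beyond additivity, because conventions vary.

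4. Calculate tandem minus PDZ2 for every residue and ligand. Propagate errors and rerun several full cycles. Good kinetics gives about 0.1 kcal/mol per coupling, so gaps under 0.2–0.3 kcal/mol may be noise.

5. Set the two lengths side by side. Shared differences support an effect of PDZ1 across those ligands. Label the rest as ligand-specific. If only one peptide was run, name its length and dye in your conclusion and make no residue-level rewiring claims.

6. To explain a disagreement, move the dye or run competition with unlabeled peptides of each length, because extension changes both the sequence and the dye's location. Do not assume the longer map is correct. Evidence on length effects is limited, and their size and direction could differ for our scaffold.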